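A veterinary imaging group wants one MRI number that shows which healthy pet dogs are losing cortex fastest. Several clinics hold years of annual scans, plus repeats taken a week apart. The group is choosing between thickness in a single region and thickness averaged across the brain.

Every measured slope combines true change with error, and both are partly shared between regions. Averaging many similar regions multiplies true slope variance S by approximately a, the between-region correlation of true slopes, and error variance E by b, the corresponding error correlation.

Reliability therefore moves from S/(S + E/T) to aS/(aS + bE/T), where T sums the squared deviations of scan times from their mean. When a resembles b, little is gained, as in healthy adult humans. Dogs may differ, so estimate S from long series and E from week-apart repeats, across several clinics.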